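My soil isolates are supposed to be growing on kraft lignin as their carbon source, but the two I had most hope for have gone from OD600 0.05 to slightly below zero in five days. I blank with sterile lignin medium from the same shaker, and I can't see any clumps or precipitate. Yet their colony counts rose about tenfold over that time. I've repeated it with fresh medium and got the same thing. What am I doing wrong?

Probably nothing, except relying on OD in a medium whose color can change. Your counts show that the cells are multiplying, and the likeliest explanation is that they are also decolorizing the lignin. Kraft lignin absorbs appreciably at 600 nm, so a little fading relative to the sterile blank can outweigh the added turbidity.

To confirm it, spin culture and sterile medium at about 12,000 g for five minutes and read both supernatants against water. The culture supernatant should be paler. Then check the pH, since acidification alone lightens lignin, and read again with both adjusted to the same value. If the difference vanishes, strengthen the buffer, for example to 50 mM phosphate. If it persists, the cells are either modifying the lignin or binding it. A brown pellet that releases color in mild alkali points to binding, and a heat-killed control with similar biomass will help you estimate how much.

For the next run, use colony counts as your main growth measure. Spotting 10 µL drops of serial dilutions keeps the plate numbers down. If you want an OD too, subtract each sample's own supernatant reading, or wash the cells and resuspend them in saline, bearing in mind that bound lignin will inflate either value.

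A tenfold rise is only about three doublings, which stored reserves, carried-over nutrients or sugars and acids in the lignin could support. Wash the inoculum twice, include a control without added carbon, leave out any yeast extract if you can, and check that growth continues through three transfers. Growth on dialyzed lignin would be stronger evidence, and size exclusion chromatography against the sterile control can show whether the polymer itself has changed.

Keep both isolates and freeze stocks now. Growth together with color loss is what you would hope to see in a lignin degrader, so these may well be your best candidates.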